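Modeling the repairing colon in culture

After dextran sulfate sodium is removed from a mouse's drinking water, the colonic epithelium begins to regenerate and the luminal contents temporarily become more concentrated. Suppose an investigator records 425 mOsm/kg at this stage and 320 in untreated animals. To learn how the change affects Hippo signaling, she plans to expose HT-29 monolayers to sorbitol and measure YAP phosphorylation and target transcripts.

The sorbitol concentration in mM should approximate the measured osmolality difference, here about 100. Matching matters because intensity can determine direction. Conventional doses of 0.2 to 0.5 M increase inhibitory YAP phosphorylation, but 0.1 M can decrease it through OXSR1, apparently independently of NLK.

Apply 0.1 M for 20 minutes alongside a medium-only control. Expect less phospho-S127 per total YAP, followed by more CTGF and CYR61 RNA. Because reports are mixed and the crossover is unmapped, verify the pattern in your own line with doses spanning 0 to 0.4 M.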